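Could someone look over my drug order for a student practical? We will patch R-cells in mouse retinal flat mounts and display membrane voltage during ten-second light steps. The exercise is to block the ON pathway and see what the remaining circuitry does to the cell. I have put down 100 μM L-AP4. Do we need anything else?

L-AP4 is enough. An extra drug matters when you want OFF input silenced too. In R-cells, a sustained OFF-driven hyperpolarization survives L-AP4, D-AP5 and 40 μM DNQX, and 1 μM ACET removes most of it. Labs differ on this, so anyone attempting full blockade should check voltage with and without ACET.

Your exercise blocks only the ON pathway, and the surviving OFF input is what the students are there to see. Use 100 μM L-AP4 as planned, and have them watch the depolarization reverse into a hyperpolarization.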